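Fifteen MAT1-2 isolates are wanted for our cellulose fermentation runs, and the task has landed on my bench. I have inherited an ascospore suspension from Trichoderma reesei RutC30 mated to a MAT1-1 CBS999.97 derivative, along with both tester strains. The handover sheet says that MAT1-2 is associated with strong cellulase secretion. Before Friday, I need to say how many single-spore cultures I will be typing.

Viable offspring of a mutagenized, rearranged parent need not split evenly between mating types, even when sampled randomly. For this pair I should expect roughly one MAT1-2 in four, possibly because some spores die. Thirty cultures would therefore leave me about half short. The association with secretion only means that MAT1-2 is less rare among good producers. I need 15/0.25, or 60, established cultures on average, and will type 85 for about 95% assurance. Since that quarter is thinly documented, I will check it against my own unselected counts and plate more if necessary.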